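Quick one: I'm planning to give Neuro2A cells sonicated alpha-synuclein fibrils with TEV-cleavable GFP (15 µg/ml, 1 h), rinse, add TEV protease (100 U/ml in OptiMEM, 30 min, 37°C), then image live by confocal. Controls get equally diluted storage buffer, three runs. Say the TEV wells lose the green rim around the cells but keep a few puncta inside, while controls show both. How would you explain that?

The pattern turns on what the protease can reach. TEV is a protein that does not cross intact membranes, so it can cut GFP from fibrils on the cell surface, and the released GFP disperses into the medium. Fibrils already inside vesicles are protected and keep their fluorescence.

One concern is that the protease might injure the cells, leaving you measuring uptake in a damaged population. To explain your result, it would have to strip the surface or disrupt membranes in most cells within 30 minutes. That is unlikely, because TEV recognises a specific seven-residue sequence and does not digest surface proteins broadly as trypsin does. Additives such as reducing agent and glycerol are matched by your storage buffer control. The fibril exposure also precedes the protease, and the controls show the same puncta, so TEV is not needed to produce them. Leaky cells would, if anything, give the enzyme more access to internal GFP.

The other possibility is that some puncta are surface clumps with buried cleavage sites. Sonication makes large clumps less likely, and loss of the rim shows that cleavage is efficient. An occasional survivor is possible, but it would sit at the cell outline in a z-stack, so it would not account for puncta clearly within the cytoplasm.

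I would therefore read this as the assay working as intended. The rim is fibril bound to the outside of the plasma membrane, and the remaining puncta are internalised fibrils, most likely in endosomes. Controls show both pools because nothing removes the external tag. After an hour, much of the cell-associated material is evidently still on the surface, with a smaller share taken up. Bear in mind that TEV removes the label, so the surface fibrils themselves may remain, and that GFP dims in acidic compartments, so the puncta may somewhat underestimate uptake.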